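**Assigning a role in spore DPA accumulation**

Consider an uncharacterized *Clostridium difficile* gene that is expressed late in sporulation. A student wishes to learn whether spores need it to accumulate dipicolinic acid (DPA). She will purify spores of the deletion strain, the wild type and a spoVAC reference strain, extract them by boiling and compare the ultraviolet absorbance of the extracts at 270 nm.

Absorbance of a boiled extract is insufficient evidence of DPA in such mutants. Spores of spoVAC and dpaAB strains are almost devoid of it, yet can yield high readings without being boiled. The unidentified substance responsible varies in amount between preparations, and each preparation must therefore supply its own control.

Two equal aliquots are prepared, each with roughly 2 × 10^7 spores in 1 ml of buffer. One is boiled and the other incubated at 37°C, both for an hour, and the spores are pelleted. Background common to both supernatants cancels in the difference:

ΔA270 = A270(boiled) − A270(unboiled)

The raw values are also reported, since a high unboiled value or a slight increase signals trouble.

DPA is then confirmed by terbium fluorescence, which is free of the false signal. Each supernatant (10 µl) is added to 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. After 15 minutes, emission is measured at 545 nm with excitation at 270 nm. The student should assign the gene a role in DPA accumulation if the deletion's terbium-dependent signal falls clearly below that of wild type.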